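How can an excellent antibody miss a protein that is right in front of it? The immune receptor Siglec-1 offers one answer. It grips sugars on its own cell, which reduce staining by one tightly binding antibody, probably by getting in its way. Another antibody to the same receptor is barely affected.

Biochemists meet something similar when protein subunits stay clasped together on a blot. An attached modifier called SUMO can be invisible until they are pried apart, even though other antibodies detect the assembly. Each antibody reports on its own small patch, and circumstances can close one patch while leaving its neighbors open.

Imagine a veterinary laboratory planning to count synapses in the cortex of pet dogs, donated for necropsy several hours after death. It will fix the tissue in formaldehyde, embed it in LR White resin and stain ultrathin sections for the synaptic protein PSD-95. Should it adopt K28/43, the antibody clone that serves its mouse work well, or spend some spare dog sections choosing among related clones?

The first option trusts one patch to stay available when the sample's history changes. If it doesn't, the protein will seem to have gone. Here the patch is on PSD-95, and the time after death could do what the sugars and clasped subunits do. In human cortex, K28/43 works on surgical samples but almost completely fails on identically prepared autopsy samples. Whether its site is hidden or altered remains untested. Dogs may differ, but the same failure would make healthy brains look stripped of synapses.

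Spend the spare sections. Trying to expose the site by removing resin damages fine structure, whereas the sibling clones K28/77, K28/74 and K28/37 already work in human autopsy cortex. Test them beside K28/43, at several dilutions, on serial 70 nm sections from several of the dogs. Real synaptic spots should usually continue across two or more sections and sit beside synapsin, a marker of nerve terminals. Use the best performer throughout, and verify any apparent loss with a second clone.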